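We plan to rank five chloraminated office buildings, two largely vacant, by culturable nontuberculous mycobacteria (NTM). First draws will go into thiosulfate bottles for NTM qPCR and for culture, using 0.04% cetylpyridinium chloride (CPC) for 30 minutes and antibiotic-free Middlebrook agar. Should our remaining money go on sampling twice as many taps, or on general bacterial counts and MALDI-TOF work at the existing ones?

Most people would worry about chloramine killing cells in transit, but your thiosulfate takes care of that. I'm more interested in the step where everything that grows becomes a number for one group. A readout that responds broadly collects contributions you never intended, and a clean blank won't show them. Cell biologists meet this when estimating maximum sugar breakdown from acid release: some signal remains without any sugar, probably from measurement bias or another acid source.

Your extra contribution comes from organisms that outlast CPC, which reduces competitors without eliminating them. If the vacant buildings carry a heavy background, they could top the ranking on colonies that mostly aren't mycobacteria. More taps would just repeat that error.

Take the second option. Stagnant first draws with the biggest counts can yield under 10% confirmed NTM, while cleaner taps yield 75% or more. Matching high qPCR doesn't validate them, as stagnation can encourage NTM and competitors alike. Heterotrophic plate counts warn you better than qPCR or vacancy does. As rough guides, a few thousand CFU/mL is suspect and under 200 is encouraging.

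Randomly pick at least 10% of colonies for MALDI-TOF, using bead-beating extraction and a mycobacterial library. Multiply each sample's count by its own NTM proportion, report both numbers, and rank again. Where the adjusted count is low but qPCR is high, mark the culture as compromised rather than calling NTM scarce.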